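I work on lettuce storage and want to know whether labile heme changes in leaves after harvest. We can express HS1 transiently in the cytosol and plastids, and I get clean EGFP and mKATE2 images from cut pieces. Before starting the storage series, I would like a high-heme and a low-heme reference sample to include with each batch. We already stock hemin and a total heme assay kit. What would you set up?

Most people would start by soaking pieces in that hemin. Without surfactant, however, your high reference could be indistinguishable from the mock, even in the cytosol, probably because leaves absorb hemin poorly. Your kit could falsely reassure you by counting hemin on the surface.

Generate both references through biosynthesis. For the high one, try 0, 0.5, 1 and 2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, kept dark for about 24 hours. For the low one, try 0, 125, 250 and 500 µM gabaculine for 24 hours. Take leaves from the same position, since age affects labile heme.

Sum each channel within a region, calculate EGFP/mKATE2 and normalize to that compartment's mock. Choose a precursor dose that clearly lowers the ratio and an inhibitor dose that clearly raises it. Both your compartments should respond, as should mitochondria, whereas nuclei scarcely do. These references give relative values only.

Reports vary between labs, and lettuce may differ from tobacco, so verify both responses and try hemin in your first batch.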